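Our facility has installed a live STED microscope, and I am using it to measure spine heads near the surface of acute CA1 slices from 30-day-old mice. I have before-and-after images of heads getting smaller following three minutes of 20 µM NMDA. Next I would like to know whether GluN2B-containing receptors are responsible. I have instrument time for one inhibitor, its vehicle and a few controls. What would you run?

Spend that time on an inhibitor that keeps agonist off GluN2B. Binding at its glutamate site drives shrinkage through the subunit's cytoplasmic tail, even when no ions pass. The customary choice, Ro 25-6981, binds the amino-terminal domain instead. It can remove half the NMDA receptor response while heads shrink normally, and better resolution will not rescue you from that false negative.

Soak slices in 2 µM conantokin-G, a competitive GluN2B antagonist, for 40 minutes before your first baseline image. Include it in every solution afterward, including the NMDA. Give vehicle slices identical light exposure, normalize each head to its own baseline and compare animal averages 50–60 minutes after induction. If GluN2B is required, most of the shrinkage should disappear.

For controls, D-APV should protect the spines, while MK-801 should let them shrink. Protection by MK-801 would suggest that your preparation needs ion flow.

Word your conclusion as dependence on GluN2B-containing receptors. Conantokin-G also inhibits mixed GluN2A/GluN2B assemblies, and its selectivity is only partly characterized, so GluN2B deletion would strengthen the case.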